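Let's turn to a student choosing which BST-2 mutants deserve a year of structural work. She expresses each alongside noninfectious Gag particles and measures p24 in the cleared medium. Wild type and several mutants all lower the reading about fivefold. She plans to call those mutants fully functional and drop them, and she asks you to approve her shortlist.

Have her pellet the particles before dropping anything. Under strong restriction, most remaining p24 may be free antigen, which compresses differences between mutants. Her fivefold is probably a lower limit, and could hide twentyfold for one protein and fortyfold for another.

She should centrifuge equal volumes, including the vector control, for three hours at 23,000 g, verify recovery against input, and rank by vector-to-variant pellet ratios adjusted for cellular Gag. This discrepancy isn't seen everywhere, so have her check whether the proportion that pellets actually changes between samples.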